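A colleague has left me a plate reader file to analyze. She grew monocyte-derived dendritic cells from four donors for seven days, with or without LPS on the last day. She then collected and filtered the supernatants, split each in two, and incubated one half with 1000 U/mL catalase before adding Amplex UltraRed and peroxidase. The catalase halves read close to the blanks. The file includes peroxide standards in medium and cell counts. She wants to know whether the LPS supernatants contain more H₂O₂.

Converting raw fluorescence straight to concentration would count background as peroxide, so I need her paired wells for the subtraction.

Does the catalase complicate anything else? When living cells spend days with it, they can adapt, and their internal oxidant signal may rise while medium peroxide falls. Explaining a phenotype then takes measurements of both compartments and an antioxidant reversal test. Here, though, the enzyme went into filtered supernatant after collection. No cell ever encountered it, so it is an ordinary specificity control.

I will subtract each catalase reading from its untreated partner and divide by the slope of the standard curve, checking that the samples lie in the linear range and correcting for any dilution. Then I will compare LPS with no LPS within each donor and plot all four pairs. The cell counts will show whether unequal cell numbers could explain a difference.

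I can report the catalase-sensitive signal as H₂O₂ in the supernatant at the time of assay. Her question needs no further cultures.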